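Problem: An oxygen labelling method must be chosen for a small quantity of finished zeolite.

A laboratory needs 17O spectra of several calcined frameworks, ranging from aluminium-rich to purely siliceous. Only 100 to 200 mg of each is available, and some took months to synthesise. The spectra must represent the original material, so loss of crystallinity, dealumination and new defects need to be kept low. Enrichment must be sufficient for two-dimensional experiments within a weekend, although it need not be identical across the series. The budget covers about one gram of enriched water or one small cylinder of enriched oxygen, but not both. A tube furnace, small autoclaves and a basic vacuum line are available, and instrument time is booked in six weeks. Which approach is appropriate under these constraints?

Buy the 17O2 and use dry gas exchange. It covers the whole series, needs no resynthesis and avoids hot water, which can dealuminate frameworks and create silanols.

- Dehydrate each sample under vacuum, ramping at 1 °C per minute to 400 °C to avoid self-steaming.
- Heat in a small closed quartz tube under several hundred millibar of 17O2 for 12 to 24 hours, starting near 500 °C for aluminosilicates and 700 °C for pure silica.
- Trial 20 to 30 mg of the most replaceable material first, checking XRD, 27Al and 29Si spectra, and 17O signal. Aim for roughly 10% enrichment or more, and store the products dry.

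Aluminium-rich proton forms are the most vulnerable, so treat them cooler and longer. If they dominate the series, choose room-temperature slurrying in enriched water instead. Even pure-silica frameworks can exchange usefully in about a week, though the extent varies, so trial each. Shake rather than stir, accepting less exchange for fewer new silanols, and dry before measuring.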